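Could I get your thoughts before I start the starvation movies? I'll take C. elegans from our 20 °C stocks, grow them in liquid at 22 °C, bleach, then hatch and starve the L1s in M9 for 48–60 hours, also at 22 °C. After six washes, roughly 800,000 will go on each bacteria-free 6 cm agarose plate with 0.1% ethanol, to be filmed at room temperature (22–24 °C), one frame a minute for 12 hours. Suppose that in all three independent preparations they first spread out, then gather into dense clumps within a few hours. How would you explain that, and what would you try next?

I'd read that as real, active aggregation of starved L1s, probably depending on their density and on the ethanol. Spreading out first shows that the clumps aren't just left behind by the drying drop, and after bleaching and six washes there is no food for them to gather around. Starved larvae can metabolise ethanol to acetate, so my working idea would be that they create local chemical gradients, by consuming or releasing something, and follow them towards each other. The shared water film would then help hold each clump together.

Could the warmer room be doing it? That would need 22–24 °C to be a stress or a sharp change for them. But it's within their normal growth range, well short of heat shock, and they will have hatched and spent two days at 22 °C. The step onto the plate is two degrees at most, so I'd keep the temperature as planned.

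Next I'd split one preparation across plates with ethanol, without it, and with equimolar acetate (about 17 mM) at matched pH. If either additive supports clumping and plain agarose doesn't, that points towards metabolism. An alcohol dehydrogenase mutant such as sodh-1 should then respond poorly to ethanol but still respond to acetate. I'd also run twofold dilutions down from 800,000 larvae to look for a density threshold, then try a chemosensory mutant such as tax-4, scoring onset time, clump size and spacing throughout.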